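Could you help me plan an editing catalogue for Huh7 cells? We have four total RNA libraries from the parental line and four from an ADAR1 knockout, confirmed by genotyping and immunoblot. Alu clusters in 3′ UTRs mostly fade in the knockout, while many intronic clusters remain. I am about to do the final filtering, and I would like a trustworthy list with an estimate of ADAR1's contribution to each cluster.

Keep those intronic clusters for now. ADAR2 can support almost half of clustered Alu editing by itself, chiefly in introns, so your pattern fits a successful knockout. Subtracting the survivors could strip real editing from the catalogue.

1. Delete ADAR2 in your knockout and sequence matching libraries. This double knockout is your negative control.
2. For every well-covered parental cluster, calculate E = G/(A+G) across reference adenosines in all three lines.
3. List clusters that lose at least 85% of E in the double knockout, however strong they remain in the single. Reject those essentially unchanged, and flag the others as ambiguous.
4. Calculate the ADAR1-dependent share as [E(parental) − E(single)]/[E(parental) − E(double)], summarizing introns and UTRs apart. What remains reflects ADAR2 working alone, and its share may differ when ADAR1 is present.

Published findings vary, so test this explanation in Huh7. Run discovery separately on each knockout. If it holds, editing-type clusters will outnumber C-to-T and G-to-A controls in the single and drop to their level in the double.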